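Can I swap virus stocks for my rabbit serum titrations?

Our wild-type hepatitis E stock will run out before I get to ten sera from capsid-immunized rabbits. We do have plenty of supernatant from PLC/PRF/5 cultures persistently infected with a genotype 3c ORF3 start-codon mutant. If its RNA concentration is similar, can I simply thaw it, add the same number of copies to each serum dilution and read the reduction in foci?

You can use the mutant, but strip it with deoxycholate first. Although ORF3 recruits capsids to the exosomal budding machinery, PLC/PRF/5 cells still release quasi-enveloped virus without it, including in persistent infection. The membrane conceals the capsid, so even your best serum will look negative against supernatant straight from the freezer.

1. Clarify at 3,220 × g for 7 minutes and set aside an untreated aliquot.

2. Add one volume of 10% (w/v) aqueous sodium deoxycholate to nine volumes of supernatant, giving 1% final. Incubate for 2 hours at 37°C. This is the essential step, because the bile salt dissolves the membrane and leaves infectious capsids exposed.

3. Spin in a 50,000 molecular weight cutoff polyethersulfone ultrafiltration unit at 3,320 × g for 10 minutes and recover the retained virus. These detergent and filtration settings are workable starting conditions.

4. Measure the infectious titer of the treated material and set your dose from that. Matching RNA copies would underdose the wells, because the mutant is less infectious per copy than wild type.

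5. Combine that dose with fourfold serum dilutions, then infect and stain as usual.

Should the assay fail, run known positive and negative sera against equal infectious doses of treated and mock-treated stock. Expect only the treated virus to be neutralized, which means keeping the detergent. Equal neutralization of both means you can omit it. Neutralization of neither calls for checking the serum, dose and stripping, while missing foci in negative-serum wells call for checking virus recovery and detergent toxicity.

Strong sera neutralize stripped virus at dilutions of roughly a thousandfold or more. Treat enough stock for all ten rabbits, and carry each dilution series well past 1:1,000.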